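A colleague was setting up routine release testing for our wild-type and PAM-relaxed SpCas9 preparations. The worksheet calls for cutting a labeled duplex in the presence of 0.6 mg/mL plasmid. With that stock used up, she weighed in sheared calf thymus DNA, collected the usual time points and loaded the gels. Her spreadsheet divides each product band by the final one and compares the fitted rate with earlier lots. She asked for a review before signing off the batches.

Titrate the thymus DNA against a trusted lot of each enzyme before judging any new batch, and make yield part of the release criteria. Weight for weight, sheared genomic DNA can be much more inhibitory than plasmid. A sound relaxed variant could appear dead. Wild-type could lose most of its yield with little change in its fast rate constant, and this spreadsheet would miss the loss.

She should test 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, doing likewise with fresh plasmid. Enzyme goes in last, and sampling should span seconds to two hours. Each lane should be expressed as cut/(cut + uncut) and the series fitted to A(1 − exp(−kt)), with a second term if justified. Both A and k belong on the certificate. Blank lanes establish only a detection limit.

The revised worksheet should name the DNA source and a dose at which both reference enzymes cut measurably. Thymus DNA's potency is uncertain, since the expectation comes from salmon DNA. Meanwhile, a competitor-free, equimolar enzyme and target endpoint will give each batch's active fraction.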